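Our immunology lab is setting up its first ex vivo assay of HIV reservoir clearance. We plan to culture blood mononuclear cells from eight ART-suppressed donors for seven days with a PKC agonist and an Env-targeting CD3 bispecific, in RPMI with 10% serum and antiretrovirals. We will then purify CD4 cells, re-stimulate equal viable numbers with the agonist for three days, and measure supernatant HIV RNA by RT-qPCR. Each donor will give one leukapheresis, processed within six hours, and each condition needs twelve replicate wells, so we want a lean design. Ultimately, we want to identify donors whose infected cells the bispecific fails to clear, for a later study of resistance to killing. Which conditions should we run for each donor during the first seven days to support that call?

The leanest design would compare agonist alone with agonist plus bispecific, and call failure wherever RNA doesn't fall. Let's see what else could produce that result.

Processing within six hours makes poor starting material unlikely, and antiretrovirals limit new infection. Plating equal viable numbers handles gross cell loss. It doesn't handle the CD3 arm, which could activate or expand T cells regardless of Env and change their later output. A matched bispecific with an irrelevant target covers that, and can replace agonist alone.

Then there's the agonist itself. Sustained stimulation degrades PKC isoforms, and we're proposing seven days of it before asking the same drug to work again. Surviving infected cells may barely respond. Both arms could then sit near the assay floor, and we'd label a donor a failure when we had no signal to reduce. Sharing the exposure between arms doesn't solve this. We need cells that first meet the agonist at re-stimulation to distinguish lost responsiveness or agonist-driven depletion from a small inducible reservoir.

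Prolonged exposure may also weaken cytotoxic cells and lower surface CD4, which favours purification by negative selection. A bispecific-only arm would tell us less, since latent cells display little Env.

We should therefore run three conditions per donor, all with antiretrovirals: vehicle, agonist plus irrelevant CD3 bispecific, and agonist plus Env bispecific. Three conditions times twelve replicates makes 36 wells. The last two measure Env-directed clearance, while vehicle shows whether the first week has compromised the readout. We call failure only when the agonist control remains well above the quantification limit and the replicate interval excludes a prespecified meaningful reduction. A collapsed control makes that donor unevaluable.

With only one leukapheresis each, we should take two precautions. First, we test the schedule on uninfected cells for renewed activation at day seven, shortening exposure to an initial pulse if they are refractory. Second, we freeze spare cells from every donor.

Some blunting seems likely, though its size depends on the agonist and dose. We can be reasonably confident of identifying failed clearance, while its cause, whether poor Env recognition, weak effectors or resistant targets, remains for the later study.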